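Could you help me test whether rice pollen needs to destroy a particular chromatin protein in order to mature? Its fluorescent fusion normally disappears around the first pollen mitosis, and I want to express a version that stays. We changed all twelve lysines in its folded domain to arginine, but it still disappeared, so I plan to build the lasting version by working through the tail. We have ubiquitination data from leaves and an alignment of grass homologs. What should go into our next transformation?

Put the folded domain back on your list before transforming anything. A mutant with twelve substitutions can vanish on time even when one of them alone would preserve the protein. Arginine keeps the charge, but the other changes might impair stability, alter nearby modifications or open another degradation route. More lines cannot fix that. The evidence for such masking comes from one protein, and its cause and frequency are unknown, so let these tests decide where your site lies.

1. Rank lysines throughout the protein by the leaf ubiquitination data. If coverage is poor, use conservation and surface exposure as weaker guides.
2. Mutate the leading candidates singly and as one small set, which can combine domain and tail sites. Above all, include candidates from the failed construct while changing as little of the fold as possible. With only about ten candidates and no useful ranking, test each alone. A lysine-free version and its add-backs risk the same masking.
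3. Compare abundance with wild type before clearance and in cells that normally keep the protein. Loss of an initially faint signal says little, and normal brightness does not exclude masking.
4. Use inducible expression, since a stabilized variant could abort the pollen. Score the fraction of stage-matched cells retaining signal in each independent line, and distrust persistence confined to a few lines.
5. Split a positive set into the suspected site alone and all the others together. Persistence with only the former localizes the effect. If every single mutant fails, try small combinations for redundancy.
6. Check localization and photobleaching recovery to exclude tighter chromatin binding. Calling the residue a ubiquitin acceptor in pollen would also require direct biochemical evidence.

Then test maturation with the persistent variant carrying the fewest changes, alongside a similarly induced wild-type fusion.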